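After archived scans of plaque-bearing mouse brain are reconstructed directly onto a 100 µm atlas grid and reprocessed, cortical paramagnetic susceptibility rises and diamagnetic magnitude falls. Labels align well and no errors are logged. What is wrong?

Most likely it is the 100 µm grid itself, assuming the scans were acquired finer. Most plaques are smaller than that and mainly diamagnetic, so coarse voxels dilute them and undersample their fields. In fixed cortex, DECOMPOSE can then return higher paramagnetic and lower diamagnetic magnitudes, mimicking more iron and less amyloid. This is less certain in vivo or with other algorithms.

To check, crop one brain's k-space to 100 µm without rotation and rerun everything, keeping kernel sizes fixed in physical units. If the shift persists, resolution is responsible.

If it disappears, suspect the atlas transform or mask. The data may have been rotated without the B0 direction, which would leave labels aligned. Subtract the original net susceptibility map, resampled to the atlas, from the new one, then check these in order.

1. A difference that varies around the cortex or forms lobes near tracts suggests a wrong dipole kernel. Rotate the B0 vector with each brain, and confirm that the toolbox reads the new voxel size and axis order.

2. A uniform offset suggests a changed reference, while a smooth drift or surface rim suggests a changed mask. Restore the original reference region and mask before separation.

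3. Errors along phase wraps suggest that wrapped phase was interpolated. Resample the unwrapped field map instead.

The safest fix is to do all fitting and separation in native space at the acquired resolution, then bring the atlas labels to each brain with nearest-neighbour interpolation. Transform only finished maps for voxelwise comparisons, and compare only brains processed at the same resolution.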